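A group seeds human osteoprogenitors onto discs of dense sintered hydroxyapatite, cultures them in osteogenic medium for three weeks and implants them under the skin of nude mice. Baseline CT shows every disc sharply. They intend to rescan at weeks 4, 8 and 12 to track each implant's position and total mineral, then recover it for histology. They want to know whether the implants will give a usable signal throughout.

Most people would simply scan on the planned dates with constant settings, and here that is correct.

CT attenuation reflects all the mineral present, so the signal can be reasoned from a balance. Content at any time equals scaffold mineral plus culture deposits plus new deposits, minus whatever has been resorbed.

In a soft hydrogel, the scaffold term is zero. Without BMP-2, little may be added under the skin, and resorption can erase the culture deposits by about week 5. Such implants need early scans.

These discs, however, are dense sintered hydroxyapatite. The scaffold term dominates and changes very little over twelve weeks, so the signal remains even if every cell-made deposit vanishes.

The group should therefore keep weeks 4, 8 and 12. At each session, they should calibrate with a hydroxyapatite phantom, segment at a fixed threshold, record position and multiply volume by mean mineral density for comparison with baseline. Because the ceramic supplies most of that value, the final histology should decide whether any bone has formed.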